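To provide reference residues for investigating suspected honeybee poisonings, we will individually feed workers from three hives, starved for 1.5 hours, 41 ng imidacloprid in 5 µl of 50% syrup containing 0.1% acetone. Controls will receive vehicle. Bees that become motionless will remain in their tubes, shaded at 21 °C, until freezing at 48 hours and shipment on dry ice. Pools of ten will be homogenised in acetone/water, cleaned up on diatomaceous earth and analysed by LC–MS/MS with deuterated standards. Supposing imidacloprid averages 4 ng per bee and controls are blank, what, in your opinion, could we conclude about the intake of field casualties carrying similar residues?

I start with the missing material: 4 ng is about a tenth of the dose, so where did the other 37 ng go? Could extraction have lost it? Deuterated standards added at homogenisation should correct for cleanup losses and ion suppression, so a tenfold analytical shortfall is implausible. Unfinished or regurgitated syrup could contribute, but a starved worker readily takes 5 µl, and I can check the tubes for leftovers.

The 48-hour wait concerns me much more. Imidacloprid paralyses bees, and a motionless worker can remain alive for many hours or even recover. Meanwhile, her enzymes keep converting the parent compound into 5-hydroxy-imidacloprid, the olefin and other products. Falling from 41 to 4 ng takes about 3.4 half-lives, or roughly 14 hours each over two days. The half-life in active bees is roughly five hours, so even substantially slower metabolism in cool, paralysed bees could explain the whole gap. Shade limits photolysis, but the residue is only secured at freezing.

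That means my reference value largely reflects how long the bees survived. A field bee that swallowed 5 ng and was killed promptly could carry 4 ng, as could one that swallowed 100 ng and lay paralysed or in sunlight before collection. Pooling also hides whether a few bees carry most of the residue.

I would conclude that similar field residues demonstrate exposure and are compatible with a seriously toxic dose, but establish only a minimum average intake of about 4 ng, assuming the residue is internal. I could neither infer 41 ng nor exclude poisoning because the residue looks low. To make the reference useful, I would freeze groups immediately after feeding, at immobility and at 4, 24 and 48 hours, compare them with bees freeze-killed after dosing and then held at 21 °C, and measure both metabolites. Field casualties should be frozen on collection.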